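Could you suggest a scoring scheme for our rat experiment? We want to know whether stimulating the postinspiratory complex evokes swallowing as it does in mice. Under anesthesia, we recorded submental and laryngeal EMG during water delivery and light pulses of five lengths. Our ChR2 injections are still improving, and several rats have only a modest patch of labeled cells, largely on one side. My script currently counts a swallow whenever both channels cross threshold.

First, subtract submental peak time from laryngeal peak time in every detected event. Swallows give positive values. Sparse, lopsided expression can activate both muscles with the larynx peaking first, which your thresholds would also accept.

Next, fit burst duration against pulse length for each rat and pattern. Swallows outlast brief pulses and hardly change in duration. Label reversed events that fit inside the pulse and stretch with it as atypical mixed responses, and report them separately. This expectation rests on limited mouse evidence, so verify normal order using your rats' water swallows.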